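A microscopist would naturally assume that a protein able to bind damaged DNA will gather where a laser strikes the nucleus. Yet a tagged splicing factor, expressed at low levels, may barely appear there, probably because splicing keeps most copies occupied. Supplying more of it, or inhibiting splicing, reveals recruitment.

A pharmacologist might likewise expect a second substrate outside a cell to speed a drug's exit through the transporter OCT1. It can delay that exit instead, possibly by entering and occupying the transporter from within. Both cases suggest that a molecule engaged in one task is unavailable for another.

**Exercise**

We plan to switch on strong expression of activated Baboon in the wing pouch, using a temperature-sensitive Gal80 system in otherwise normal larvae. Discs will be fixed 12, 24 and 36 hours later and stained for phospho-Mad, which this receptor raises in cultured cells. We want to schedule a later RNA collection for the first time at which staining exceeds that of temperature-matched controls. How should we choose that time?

**Solution**

The molecule with two tasks is the co-receptor Punt. Thickveins needs it to sustain normal phospho-Mad, while accumulating Baboon can engage it, much as splicing holds the factor or the second substrate holds OCT1. One further fact must simply be known: in the pouch, dSmad2 prevents Baboon from phosphorylating Mad directly. Staining may therefore never exceed the control, and we could reject every time point while the transgene is fully active.

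Activated Baboon lowers phospho-Mad in this tissue, probably by sequestering Punt, so forecast lost endogenous signal separately from direct gain. At each time, score the central stripes for loss and the lateral pouch for gain, and confirm transgene expression independently.

Add Baboon-plus-Punt and Punt-only larvae to the pilot. As with the splicing factor, supplying more of the contested protein should bring signal back, here possibly above normal. That supports titration without excluding a boost to Baboon's own activity. Schedule the RNA collection for the earliest reproducible departure from controls, expecting it to be downward.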